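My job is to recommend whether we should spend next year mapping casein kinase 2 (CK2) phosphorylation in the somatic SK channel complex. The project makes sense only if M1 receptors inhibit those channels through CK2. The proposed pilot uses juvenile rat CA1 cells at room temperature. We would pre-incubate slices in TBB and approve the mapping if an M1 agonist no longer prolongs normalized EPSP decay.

That approval rule could cost us a year. In TBB, the agonist can seem to stop working on EPSPs while still removing about half the somatic SK current. CK2 inhibitors also lengthen decay unaided, TBB even under apamin, and our normalization would erase that warning.

Not every lab gets the same result, so I want raw, pre-agonist decay from TBB and vehicle slices at similar voltages and EPSP sizes. That will tell me whether our baseline moves, though not why a response might vanish.

The spending decision needs the current itself. I will incubate slices for at least an hour in vehicle, 10 μM TBB or 10 μM TMCB, then record perforated-patch tails in TTX and XE-991. Each cell gets baseline, agonist and finally 100 nM apamin. After subtracting the apamin-resistant component, I will compare the fraction surviving agonist, with confidence intervals.

This leaves spines unresolved, but our project is somatic. I will recommend mapping if both inhibitors clearly push that fraction toward 1 relative to vehicle.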